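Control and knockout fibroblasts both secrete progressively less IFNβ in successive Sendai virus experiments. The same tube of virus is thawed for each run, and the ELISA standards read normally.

Your virus is most likely losing activity through repeated freezing and thawing. Sendai is enveloped and tolerates this poorly, and a decline in both genotypes with normal standards points to the shared stimulus.

Infect the same batch of control cells with the old tube and a previously unthawed one, ideally from the same lot, at your usual dose and threefold either side. Include mock wells and transfected poly(I:C), around 1 µg/ml. If fresh virus restores IFNβ, discard the old tube. Don't rely on haemagglutination titre, which can persist after infectivity falls.

If fresh virus and poly(I:C) both perform poorly, suspect the cells. Primary fibroblasts change as they approach senescence, and mycoplasma can alter interferon responses, so test for it and thaw an early passage. If poly(I:C) works but neither virus does, replace the stock, preferably with Cantell strain, whose defective viral genomes make it a strong inducer.

Thaw the good stock once, keep it on ice while making single-use aliquots, then snap freeze and store at −80°C. Titrate each new lot for IFNβ induction.

Your earlier genotype comparisons may still be usable within each run where the signal was well above background, but don't pool the raw concentrations, and repeat the key comparison with fresh virus.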